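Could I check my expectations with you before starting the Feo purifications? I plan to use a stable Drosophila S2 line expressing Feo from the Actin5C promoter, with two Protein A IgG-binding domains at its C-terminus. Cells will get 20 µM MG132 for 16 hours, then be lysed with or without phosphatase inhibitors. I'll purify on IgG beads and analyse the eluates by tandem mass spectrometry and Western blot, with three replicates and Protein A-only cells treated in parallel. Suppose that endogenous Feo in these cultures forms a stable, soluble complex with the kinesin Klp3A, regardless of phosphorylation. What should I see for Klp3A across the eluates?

Let's follow Klp3A from the cell to the bead. We are assuming a stable, soluble complex, so it should survive clarification and ordinary washes. We then need tagged Feo to take part in that complex, and since it is made continuously in a stable line, it has ample opportunity to bind Klp3A alongside the endogenous protein.

Could the C-terminal tag keep Feo off the central spindle and so change its partners? To lose Klp3A, we would need the tag to block binding almost completely or separate the two proteins altogether. Feo belongs to the PRC1 family, which dimerises through its N-terminal region and generally tolerates tags on its flexible C-terminal tail. A soluble complex also needn't sit on the spindle to be captured. Mislocalisation could cost us transient spindle partners, but it is unlikely to remove this one.

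We might also wonder about 16 hours of MG132, which stresses cells and can hold them before anaphase. That would matter greatly for an interaction requiring anaphase dephosphorylation, but ours is independent of phosphorylation. It may alter the yield without abolishing the complex.

So we should see Klp3A in all three Feo replicates, both with and without phosphatase inhibitors, in broadly similar amounts relative to recovered Feo. Mass spectrometry should give multiple Klp3A peptides, and the blot should show a band at roughly 140 kDa, distinct from the smaller tagged Feo, whose Protein A will also bind the antibodies. In the Protein A-only eluates, Klp3A should be absent or at trace background.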